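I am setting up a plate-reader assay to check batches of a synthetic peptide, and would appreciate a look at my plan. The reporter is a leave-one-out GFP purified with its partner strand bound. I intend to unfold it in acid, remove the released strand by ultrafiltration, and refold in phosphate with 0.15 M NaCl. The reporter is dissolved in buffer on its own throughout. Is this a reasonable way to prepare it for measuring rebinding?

Yes, go ahead. Molar salt becomes important when this reporter sits in a positively charged material, such as Ultrabithorax fibers, where acidic residues beside the empty pocket apparently attach to the support and prevent rebinding. Yours is free in solution, so there is no scaffold attraction to screen.

Remove the strand while the sample is still acidic, refold in your planned buffer, and spin out any precipitate. Incubate equal aliquots overnight with and without peptide. Subtract the peptide-free reading, and compare each batch against a reference peptide at the same concentration.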